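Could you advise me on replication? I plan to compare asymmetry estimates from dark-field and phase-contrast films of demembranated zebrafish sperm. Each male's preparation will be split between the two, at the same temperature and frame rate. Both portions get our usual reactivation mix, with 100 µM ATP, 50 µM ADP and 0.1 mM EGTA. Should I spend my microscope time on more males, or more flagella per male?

Any replication scheme assumes that both groups will supply beating cells, so I looked first at your shared mix. A common recipe skews a comparison when the groups have different requirements. With zebrafish sperm, that happens when one group receives calcium: an ATP level that works in EGTA can then reactivate few cells or none.

Your portions, though, are the same sperm in the same calcium-free solution. Only the optics differ, so the mix cannot favour either one. Keep it as it is.

Put the time into more males, since they are your independent replicates. Around ten flagella per male per method is a reasonable start. Alternate which method goes first, use each preparation within an hour, and analyse the paired differences between each male's means.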